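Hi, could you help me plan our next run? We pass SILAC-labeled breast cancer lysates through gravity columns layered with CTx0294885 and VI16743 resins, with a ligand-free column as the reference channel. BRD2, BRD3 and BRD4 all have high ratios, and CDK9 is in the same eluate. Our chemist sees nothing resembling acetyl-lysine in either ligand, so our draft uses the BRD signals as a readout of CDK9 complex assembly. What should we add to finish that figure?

Hold the complex-assembly interpretation, because your resins may be catching these proteins themselves. Both ligands are among the diverse kinase inhibitors that enrich BRD2, BRD3 and BRD4, and a column offers the same binding opportunities as loose beads. Here is my plan.

1. Describe the trio as putative direct binders, probably through their bromodomains, with indirect capture still possible. Your chemist's inspection cannot exclude binding, and these resins would retain CDK9 anyway. BRD2 and BRD3 also lack BRD4's C-terminal CDK9-recruiting motif.

2. Run each resin alone against the ligand-free reference. The evidence for both is only enrichment, and you should expect less from CTx0294885.

3. Before loading, treat one SILAC channel with vehicle and another with competitor. Use separate dose series of free ligand, a BET bromodomain inhibitor and a selective CDK9 inhibitor. Combine the channels only after elution.

4. Accept direct binding as supported where the BET inhibitor lowers recovery and CDK9 displacement does not. Reserve the partner interpretation for proteins that track CDK9 under its selective inhibitor. Free ligand cannot decide this, since it removes targets and passengers alike.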